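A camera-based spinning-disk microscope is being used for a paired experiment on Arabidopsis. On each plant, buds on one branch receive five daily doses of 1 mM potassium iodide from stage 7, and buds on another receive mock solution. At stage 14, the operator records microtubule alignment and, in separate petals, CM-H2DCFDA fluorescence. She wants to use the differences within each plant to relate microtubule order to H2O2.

The usual calculation divides the change in alignment by the change in H2O2, which wrongly takes constant superoxide for granted.

Let H denote H2O2, S superoxide and A alignment. To a first approximation,

ΔA ≈ aΔH + bΔS, so ΔA/ΔH ≈ a + bΔS/ΔH.

This recovers a only if bΔS is zero. Yet H2O2 appears to restrain superoxide, so days of iodide can make ΔS positive. Pairing cannot cancel a change caused by the treatment itself. Both species therefore need measuring.

Stain sibling petals from each branch for 30 minutes with 40 µM dihydroethidium (DHE) or 10 µM CM-H2DCFDA, washing the latter three times. The camera records I ≈ B + kC, where B is background, C is oxidized dye and k depends on settings. Fixed settings cancel k in

R = (I_iodide − B)/(I_mock − B).

Saturation breaks this relationship, so choose DHE exposure on iodide petals and CM-H2DCFDA exposure on mock petals.

Expect R above one for DHE and below one for CM-H2DCFDA. Labs disagree, so verify this, including 5 mM n-propyl gallate as a control that should lower DHE. If both signals change, this comparison cannot separate a from b.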